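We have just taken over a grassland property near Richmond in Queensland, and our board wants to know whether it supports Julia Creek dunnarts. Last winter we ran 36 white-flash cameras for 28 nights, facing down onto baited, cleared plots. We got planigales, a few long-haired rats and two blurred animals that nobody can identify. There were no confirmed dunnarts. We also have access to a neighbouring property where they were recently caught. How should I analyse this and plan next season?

Your survey is probably inconclusive. This camera arrangement can record other mammals freely while detecting resident Julia Creek dunnarts about a tenth as often as box traps do. Everything depends on the target's own detection rate.

1. Measure that rate next door. Alternate cameras and Elliott box traps on the same occupied grids, removing camera bait while trapping. This check matters because the evidence is thin and results from other labs are mixed.

2. For each method, divide independent detections by working trap-nights to obtain p. Require a ten-minute gap between camera events. Until you have local values, use roughly 0.0005 for cameras and 0.005 for traps. The camera value does not cover infrared or drift-fence setups.

3. Compute the chance of at least one detection, P = 1 − (1 − p)^n. Your 1,008 camera-nights give about 40%. For a desired probability C, you need ln(1 − C)/ln(1 − p) nights, so 99% takes around 9,000 camera-nights or 900 box-trap-nights.

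4. Redo this with Poisson confidence limits on your calibration count, and again with any ambiguous images included. If either of your blurred animals is the target, the answer changes, so mention both. Recaptures, patchiness and a population sparser than your neighbour's all make P optimistic. Spread the work over several sites and sessions, since a full week of trapping can still miss residents.

5. Check how many traps other animals fill or trigger. Unpublished observations suggest that cameras can do better when plague rats saturate box traps. Otherwise, set 100 box traps 50 m apart, baited with peanut butter and bacon, for seven nights per session in the cool, dry season.

6. Give the board P alongside each blank result. For now, tell them that last winter's work shows neither absence nor rarity, and ask them to fund live trapping.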